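# Measuring G-quadruplex unfolding when two folded forms share a lane

## Duplex forms without loss of the intramolecular band

When an RNA forms two kinds of G-quadruplex, the product of a helicase trapping assay need not come from the intended one. With the hepatitis C virus helicase NS3 and a model RNA in 100 mM KCl, substantial trapped duplex accumulates over 20 minutes as the intermolecular quadruplex, built from several strands, declines. The intramolecular quadruplex, folded from one strand, does not measurably decline. This RNA is designed with three tetrads (stacked guanine layers), single-nucleotide loops and a single-stranded 3′ tail.

The assay captures opened RNA with a complementary trap strand and measures the duplex on a native gel. Either quadruplex gives the same duplex when opened. Here, reading duplex as intramolecular unfolding credits the product to a species that shows no net loss. Subtracting a trap-only control does not correct this, because the helicase disrupts more of the intermolecular form than the trap alone does.

The likely reason is that the short-loop intramolecular fold is too stable for the helicase. It could instead open and refold before capture, or be replenished by strands released from the intermolecular form. In any of these cases, report a flat band as "no detectable net intramolecular unfolding."

## Follow each quadruplex by its own band

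A workable approach is to quantify every RNA species as a fraction of the whole lane, from time zero, with and without helicase. Include slow bands in the total, since omitting them inflates the duplex fraction. Measure intramolecular unfolding from the loss of its own band, and compare that loss with trap alone.

For this RNA on a 20% native gel, the band assigned as intramolecular runs ahead of the duplex, and the one assigned as intermolecular runs behind. Protein-free folded RNA and a duplex marker are sensible references for your own substrate.

On existing gels, compare the gain in duplex with the loss of the intramolecular band between time zero and the endpoint, both as whole-lane fractions. If the gain reproducibly exceeds the loss, another species is contributing.

## When duplex alone is enough

Whether this mismatch extends to other helicases, other sequences or DNA isn't established, and three tetrads alone do not imply resistance. The amount of intermolecular quadruplex depends on sequence. When it is negligible throughout the reaction, duplex divided by the sum of duplex and intramolecular quadruplex is adequate.

By default, quantify the whole lane, and claim intramolecular unfolding only to the extent that its own band falls.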